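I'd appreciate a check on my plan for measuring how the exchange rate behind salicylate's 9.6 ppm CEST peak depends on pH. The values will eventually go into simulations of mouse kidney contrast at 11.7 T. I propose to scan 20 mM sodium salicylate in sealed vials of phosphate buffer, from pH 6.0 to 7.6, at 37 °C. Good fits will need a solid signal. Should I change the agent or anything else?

Your agent suits the job. There is a reason to switch when imaging kidneys in healthy male mice at this field, where intravenous aspirin DL-lysine (100 µL, 300 mM) outperforms equimolar sodium salicylate about threefold. That gain arises in a living animal, and you are scanning vials. Aspirin lacks the exchanging hydroxyl proton you want to measure until it is deacetylated, so it would just leave you with an uncertain amount of salicylate.

Make each solution with 3.20 mg/mL sodium salicylate. Hold the phosphate concentration constant, since buffer can catalyze exchange, and set each pH at 37 °C. Once the vials have equilibrated in the bore, map B0 and B1 and measure water T1 and T2.

Acquire Z-spectra with 3-second saturation at several amplitudes, such as 1, 2, 4, 6 and 9 µT. For each vial, fit all amplitudes together with the Bloch–McConnell equations, fixing the known concentration and using your field and relaxation measurements. Then plot the fitted exchange rate against pH. Run the series with sodium salicylate, as you proposed.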